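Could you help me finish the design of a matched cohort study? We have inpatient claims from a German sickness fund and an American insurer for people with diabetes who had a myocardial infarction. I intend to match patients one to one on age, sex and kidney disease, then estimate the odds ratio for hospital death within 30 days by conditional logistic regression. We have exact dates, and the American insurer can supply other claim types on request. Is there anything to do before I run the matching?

Yes, request the American emergency department claims. Germany normally bills a death shortly after arrival as an inpatient stay, while American hospitals may bill it as an outpatient visit. Matching cannot recover people absent from the file, so your odds ratio would be biased against Germany just as a simple rate ratio would.

1. Identify American patients who died without admission and had infarction as their first-listed diagnosis. Apply your usual eligibility criteria, using earlier claims to establish diabetes and kidney disease for everyone.
2. Add them as cohort members who died. With E such patients, D inpatient deaths and N inpatient cases, crude mortality becomes (D + E)/(N + E). Leave out emergency patients transferred onward, who should appear elsewhere, and those sent home, whose infarction was probably ruled out.
3. Match and fit the model with and without these additions, keeping transfer rules fixed, and report both estimates.
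4. As a cross-check, return to the inpatient files, remove every stay with identical admission and discharge dates from both, whatever its outcome, and rematch.

The evidence for these corrections comes from standardized rates, so check that they agree in your design. A residual difference would not prove better care.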